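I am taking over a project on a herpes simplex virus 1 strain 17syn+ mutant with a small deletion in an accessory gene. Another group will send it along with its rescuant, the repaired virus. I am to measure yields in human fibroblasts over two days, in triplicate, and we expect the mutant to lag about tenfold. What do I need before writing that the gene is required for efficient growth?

My claim would rest on the deletion being the only relevant difference between two tubes. PCR across the gene cannot tell me that. Nor can triplicates, since each well receives the same stock with the same stray mutations. Supplied pairs can have the proper alleles and still be about a dozen protein-altering changes apart. That is known for 17syn+ derivatives from one source, so it gives me no odds for ours, but I need to look.

The main task, then, is whole-genome sequencing of the very stocks that go on the fibroblasts. I will keep passage low so that the sequence still describes what I assay.

I will align both to one reference and inspect the deletion's ends first, since donated viruses can lack far more than advertised. Next I will list every substitution, indel, large deletion and foreign segment found in just one, watching for pieces of a related virus. Each variant gets a coding effect and a frequency, meaning reads supporting it over all reads at that position. Something near one half would suggest a mixture. Tandem repeats that I cannot read will go down as unresolved.

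I hope to see essentially the same near-fixed variants in both outside the deletion. Common departures from the reference cannot alone explain a lag, so the rescuant would then be a good control.

What if they disagree? The gene could still be responsible, since mismatched viruses can grow alike, but my evidence would be weaker. I could ask whether independent, sequenced mutants lag while several viruses with the gene intact grow normally. Or I could request a fresh pair from one cloned genome, with a sequenced, matching parent as an acceptable control. I would sequence that pair too, expecting a couple of unintended protein changes. Neither choice is known to be superior.

I will book the sequencing first. Until matching genomes or independent mutants support the claim, my draft will give the yields and say that background mutations have not been excluded.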